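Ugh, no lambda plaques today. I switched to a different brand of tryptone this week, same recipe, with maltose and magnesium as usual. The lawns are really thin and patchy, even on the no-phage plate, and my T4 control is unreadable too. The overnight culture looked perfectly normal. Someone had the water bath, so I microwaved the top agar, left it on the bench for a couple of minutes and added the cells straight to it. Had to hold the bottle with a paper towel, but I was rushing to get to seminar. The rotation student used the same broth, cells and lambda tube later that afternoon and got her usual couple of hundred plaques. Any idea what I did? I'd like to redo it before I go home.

Your top agar was almost certainly too hot and killed most of the cells. A bottle that needs a paper towel is well above the 45 to 50°C you want, and a couple of minutes on the bench barely cools it. That explains the thin no-phage lawn and the failed T4 control, while the student's normal plaques clear the new broth, the cells and the lambda.

For the redo, melt the agar completely, dispense 3 mL aliquots and hold them at about 48°C for 10 to 15 minutes. A heat block works if the bath is still taken, as does a beaker of warm water with a thermometer. Meanwhile, warm your plates to 37°C and let 100 µL of diluted phage adsorb to 100 to 200 µL of cells for 15 to 20 minutes at 37°C. Add the agar, mix briefly and pour immediately, then let it set for ten minutes before inverting and incubating. Today's culture is fine to reuse.

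Include a no-phage plate again, which should show an even haze within about four hours. If you used the new tryptone in agar that the student didn't use, pour one extra plate with her top agar and plates. Should only that one grow well, remake yours and check that nothing was misweighed.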